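Anyone staining zebrafish brains would assume that the progenitor marker cxcr4b shows when the paired habenulae begin forming. Apparently the timing is treacherous: at 28 hours the patches mainly belong to the adjacent pineal, and habenular staining is robust only around 36. Who owns a signal can change with the date.

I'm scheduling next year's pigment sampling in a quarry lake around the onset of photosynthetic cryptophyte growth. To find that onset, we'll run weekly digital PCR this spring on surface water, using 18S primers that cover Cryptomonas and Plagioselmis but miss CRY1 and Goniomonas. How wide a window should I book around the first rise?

That schedule assumes one signal means one population all season, when an earlier population sharing it would bring the apparent onset forward. My primers correspond to the stain, and cryptophytes lacking chloroplasts to the pineal. These can abound before blooms and seem to fall within photosynthetic genera in sequence surveys. I can only suspect that our primers amplify them, but I might book the boat too soon. Unlike the embryologist, I can't just look later, since onset is my question.

Leaving out CRY1 and Goniomonas doesn't make an 18S curve photosynthetic. I'll preserve cells weekly, label cryptophytes with the CryptoB probe, and score each for chloroplast autofluorescence. Copies rising without plastidic cells would suggest heterotrophs. The booking window will span the rise in plastidic cells per millilitre.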